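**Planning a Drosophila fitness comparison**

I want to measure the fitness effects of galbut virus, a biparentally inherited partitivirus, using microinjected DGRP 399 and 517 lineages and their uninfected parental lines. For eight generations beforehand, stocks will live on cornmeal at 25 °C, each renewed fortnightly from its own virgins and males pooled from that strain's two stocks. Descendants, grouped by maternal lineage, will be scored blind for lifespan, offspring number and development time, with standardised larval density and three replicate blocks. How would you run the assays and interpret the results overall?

Let's draw the crosses before the assays. Each stock keeps its own females but takes fathers from a shared pool. That is a sensible way to equalise nuclear backgrounds for a maternally inherited symbiont such as Wolbachia, because fathers do not transmit it and the maternal line preserves infection status. Galbut virus lacks that property, since it passes efficiently through fathers as well as mothers.

Now we follow the uninfected stock. About half the pooled males are infected at the start, so with equal mating success and near-complete transmission, roughly half its first offspring are infected. In the next generation, only half its mothers and a quarter of the pooled fathers are virus-free, leaving about an eighth uninfected. By the third generation, roughly one percent remain. Paternal transmission or infected males' mating success would have to be very poor to preserve our controls for eight generations, and we have no reason to expect either.

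Grouping by maternal lineage would therefore compare infected flies with infected flies. We would most likely see similar lifespan, offspring number and development time, and could wrongly conclude that the virus is harmless. Blinding and density control cannot restore the missing contrast.

So we should keep infected and uninfected stocks closed and separate, each using its own males, under matched conditions. They already share an inbred background, so pooling buys little, and several independently injected lineages with buffer-injected controls would address drift and injection history. If pooling has begun, we restart the controls from untouched, tested parental stocks. We confirm status by RT-qPCR on individual flies before and during the assays, then measure lifespan by sex, offspring from pairs of matching infection status, and egg-to-adult time at fixed density. We estimate the virus effect within each strain, accounting for lineage, vial and block. Only with verified virus-free controls would a small difference indicate a small fitness effect.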